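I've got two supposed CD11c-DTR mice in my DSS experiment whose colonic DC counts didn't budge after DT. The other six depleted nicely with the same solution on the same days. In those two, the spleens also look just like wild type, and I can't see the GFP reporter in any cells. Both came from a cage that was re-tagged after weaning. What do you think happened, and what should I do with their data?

Those two are almost certainly non-transgenic mice that were misidentified at re-tagging. The other six show that the toxin worked, and missed injections would have left GFP-positive DCs behind.

Confirm this by PCR on fresh ear tissue, or stored tissue from the animals themselves, with known positive and negative samples and an internal control band. Don't reuse the weaning DNA, since its link to these mice is what is in doubt. Re-genotype their cagemates too, because a swap could have put two real transgenics among your controls or breeders.

If they are negative, exclude them from the DTR group and report the reason. They can reasonably join the DT-treated wild-type controls if they are littermates and had identical treatment, but disclose the reassignment and show that the conclusion holds with and without them. Decide on genotype alone, regardless of their colitis scores, and apply the same rule to every mouse.

If they are positive, suspect loss of transgene expression, exclude them as depletion failures and check GFP in their relatives before breeding further. If no tissue remains, exclude them as having unverified genotypes. Either way, your six depleted mice remain usable, and freezing an ear clip at every harvest will make any future mix-up easy to settle.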